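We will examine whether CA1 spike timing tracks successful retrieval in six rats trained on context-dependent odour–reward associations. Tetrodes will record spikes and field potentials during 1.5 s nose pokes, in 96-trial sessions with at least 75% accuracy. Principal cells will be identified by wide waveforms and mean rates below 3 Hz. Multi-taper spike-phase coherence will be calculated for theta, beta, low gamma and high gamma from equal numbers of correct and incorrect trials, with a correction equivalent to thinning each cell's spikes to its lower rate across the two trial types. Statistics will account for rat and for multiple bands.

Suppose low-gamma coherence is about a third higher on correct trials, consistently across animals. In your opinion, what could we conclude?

Let's ask what could raise coherence without any change in timing. Firing rate comes first, because spike–field coherence grows with rate even when phase locking is fixed. With weak locking it scales roughly as the square root of rate, so we would need nearly 80% more spikes on correct trials to gain a third. But we have already corrected each cell to its lower rate, which removes that route.

Next, we have at most 24 error trials per session and sparsely firing cells, so coherence estimates will be noisy and biased upwards. With trial numbers and effective rates matched, that floor should be similar in both conditions. It would tend to dilute a proportional difference, and is unlikely to produce one consistently across rats.

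Could the field signal mislead us? Spike waveforms can leak into a recording from the same tetrode, but that matters mainly at higher frequencies, and we would expect it to affect high gamma more. Gross movement is also limited by comparing the same 1.5 s nose poke. A stronger low-gamma rhythm on correct trials could contribute, so we would show power alongside coherence, but that would still mean spikes are better coordinated with the network rhythm.

We can conclude that CA1 principal-cell spiking is about a third more coherent with low gamma during odour sampling on correct trials, beyond what firing rate or trial count explains. Spike timing thus tracks successful performance, consistent with a role in retrieval. Whether it causes retrieval, or reflects accompanying attention, would take a further experiment.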